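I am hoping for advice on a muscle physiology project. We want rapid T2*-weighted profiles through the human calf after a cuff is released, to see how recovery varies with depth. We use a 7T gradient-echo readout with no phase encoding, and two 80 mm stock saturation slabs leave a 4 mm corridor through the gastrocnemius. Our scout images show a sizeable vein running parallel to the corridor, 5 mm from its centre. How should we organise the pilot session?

Spend it finding out what the corridor really contains. Thick stock slabs saturate gradually at their edges, so the line can extend far beyond 4 mm, and any surviving vein signal will be added to your muscle curves.

Restore phase encoding, retain the dynamic timing and take an unsaturated reference. Position the slab centres at ±(80 + G)/2 mm, starting with a gap G of +5 mm. Reduce G in steps, going negative only while the centre stays bright enough. Average about ten transverse profiles per setting, then record half-maximum width, retained centre signal, and the fraction of signal outside both that width and your intended corridor. Inspect the vein too.

In brain work, some systems give 7–9 mm at +4 mm, while others require overlapping slabs. Those sizes may not transfer to the calf, so trust your own profiles and choose the narrowest line with usable temporal SNR.

If excluding the vein costs too much muscle signal, move the line or arrange pulse programming. Thin, sharp inner bands combined with thick outer bands can approach 4 mm, at higher SAR.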